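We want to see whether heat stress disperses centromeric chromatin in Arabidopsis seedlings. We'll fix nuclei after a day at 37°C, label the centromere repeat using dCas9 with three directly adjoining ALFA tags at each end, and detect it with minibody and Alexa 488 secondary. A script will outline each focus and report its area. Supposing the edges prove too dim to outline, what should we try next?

Your signal is assembled by large detectors gathering on a row of small binding sites. Such a row invites two repairs, spreading the sites out and adding a great many more. Neither is assured. A small gap may mean little to a bulky detector, and a very long appendage may hinder the molecule that has to find the target. Which change pays has to be learned for each system.

Here the row is ALFA tags, the detectors are two antibody layers, and the carrier is dCas9. Crowding possibly explains why three adjacent tags do no better than one, yet short linkers bring no measurable gain. Jumping to twelve tags per end weakens labelling and raises background. After those two attempts you might decide that dispersed chromatin is beyond the method, while still losing the faint margins and underestimating area.

Try six tags at each end first. From three tags to twelve in total, brightness climbs almost proportionally, so this should about double your signal. Join the copies with five-residue glycine-serine linkers simply to match the best tested construct. Apply minibody at 1:500 and secondary at 1:100, each for an hour at 37°C, and titrate against a no-guide control before retuning the script.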